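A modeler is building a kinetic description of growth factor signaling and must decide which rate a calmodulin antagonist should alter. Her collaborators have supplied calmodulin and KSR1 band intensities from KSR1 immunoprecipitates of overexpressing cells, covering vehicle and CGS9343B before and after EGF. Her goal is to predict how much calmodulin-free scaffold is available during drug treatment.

Most people would lower the association rate, predicting more free scaffold. But that would reduce resting binding, which CGS9343B spares. The drug instead prevents rapid EGF-triggered release, a difference that immunoprecipitation can preserve.

Let R be calmodulin divided by precipitated KSR1. If EGF releases a fraction p, then R(after) = R(before) × (1 − p), so p = 1 − R(after)/R(before). Calculate this for vehicle first, then drug, expecting roughly 1 and 0. Make the drug suppress the EGF-dependent release term, which predicts less free scaffold after stimulation. Recheck p before modeling endogenous KSR1.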